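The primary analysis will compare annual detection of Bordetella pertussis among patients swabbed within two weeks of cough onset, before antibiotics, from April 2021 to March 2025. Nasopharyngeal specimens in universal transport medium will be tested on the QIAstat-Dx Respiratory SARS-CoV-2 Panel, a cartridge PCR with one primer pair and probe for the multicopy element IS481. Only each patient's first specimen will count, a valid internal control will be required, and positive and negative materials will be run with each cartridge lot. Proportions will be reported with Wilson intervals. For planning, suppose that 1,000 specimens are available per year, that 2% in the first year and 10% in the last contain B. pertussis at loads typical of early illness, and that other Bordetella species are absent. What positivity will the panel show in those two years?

The panel should show about 2% positivity in the first year and about 10% in the last. That corresponds to roughly 20 and 100 positive specimens per 1,000, with 95% Wilson intervals of approximately 1.3–3.1% and 8.3–12.0%.

Few infections should be missed. Nasopharyngeal bacterial loads are generally high early in illness and before antibiotics, and IS481 occurs at roughly 200 or more copies per genome, making it a sensitive target. The internal control guards against extraction failure and inhibition, while lot checks help keep performance comparable between years.

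The main specificity concern with IS481 is that B. holmesii and some B. bronchiseptica strains also carry it. Those species are absent under the planning assumptions, so they will add no positives to either year.

The result will be read as an approximately fivefold rise, or eight percentage points, in B. pertussis detection among the patients tested. Counting only first specimens prevents repeat testing from inflating either proportion, and the difference is far larger than sampling variation would explain.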